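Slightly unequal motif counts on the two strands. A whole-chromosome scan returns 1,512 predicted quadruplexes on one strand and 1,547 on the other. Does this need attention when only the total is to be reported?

No, that difference is well within chance, and you can report the total of 3,059 predicted quadruplexes. If each motif were equally likely to fall on either strand, the difference between the counts would have a standard deviation of about 55, the square root of the total. Yours is 35, a split of 49.4% to 50.6%, and a gap at least that large would turn up about half the time.

There is also no reason for the counts to match exactly. A G-rich motif on one strand is C-rich on its complement, so the two counts come from different sets of sites. Similar totals are expected because each strand usually carries similar amounts of G and C over a whole chromosome, even where there is strong local skew.

The total depends much more on how you defined and counted a motif, so the methods should give these details:

1. State the assembly accession and version, along with any masking, since excluding repeats can remove many motifs.
2. Name the software and its settings, such as minimum G-run length and permitted loop lengths, or window size and score threshold.
3. Say whether overlapping hits were merged or counted separately, because a long G-rich stretch can yield one hit or several.
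4. Make clear that the figure covers both strands. If you also give a density per megabase, divide by the chromosome length and say so, as dividing by the combined length of both strands would halve it.

For the results, it is enough to write, "We identified 3,059 predicted quadruplex-forming sequences across both strands of the chromosome."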